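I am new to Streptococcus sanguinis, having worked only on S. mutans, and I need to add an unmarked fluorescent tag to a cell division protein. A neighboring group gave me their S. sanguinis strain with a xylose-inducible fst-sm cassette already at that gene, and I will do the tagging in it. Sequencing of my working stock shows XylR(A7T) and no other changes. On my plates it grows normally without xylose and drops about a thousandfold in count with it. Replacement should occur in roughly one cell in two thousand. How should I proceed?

You can move straight to the replacement. Extra testing is needed when someone carries a cassette into a new species, strain, or locus and relies on its performance elsewhere. Variants that look identical in S. mutans can then differ a thousandfold through a single repressor residue. Although the species is new to you, the cassette is staying in the strain and site where you measured it, and you have confirmed its sequence. Comparing other variants would not change your plan.

Transform the stock with your tagging fragment, run a no-DNA control beside it, and plate dilutions of both on the same xylose medium you used for your counts. With a replacement frequency f of 0.0005 and a fold reduction R of 1,000, the correct fraction is p = f/(f + 1/R), or about one third. A 95% chance of a hit takes ln(0.05)/ln(1 − p) colonies, which rounds up to eight. Picking sixteen gives some margin if replacement is less frequent than you expect. Check them for marker loss, then sequence the tag and its junctions.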